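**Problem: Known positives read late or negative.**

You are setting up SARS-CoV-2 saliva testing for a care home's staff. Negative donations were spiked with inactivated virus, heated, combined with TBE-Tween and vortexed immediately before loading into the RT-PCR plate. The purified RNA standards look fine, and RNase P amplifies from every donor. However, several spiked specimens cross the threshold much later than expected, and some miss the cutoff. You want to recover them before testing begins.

Most people would first vortex harder and repeat the plate, assuming the virus was unevenly distributed. That can make matters worse. Resuspended saliva particles probably inhibit the reaction, and transferring them can push a clear positive past the Ct cutoff.

**Change the transfer first.** Heat fresh aliquots for 30 minutes at 95 °C, cool them with the caps on, and mix in one volume of 2× TBE-Tween. Then leave them upright and untouched at room temperature for five minutes or longer. Take 5 µL from the top layer, well away from the deposit, for each 15 µL of master mix. Never remix for a replicate well. If the deposit lifts, wait for it to settle again. A quick spin is an alternative only once you have validated it.

**Confirm the fix.** Laboratories disagree on the benefit, and its support comes only from spiked saliva in a SYBR Green assay. Derive your cutoff from your own standard curve and detection limit. Before heating, add inactivated virus at about a million genome copies per mL to negative saliva from a few dozen donors, keeping donors separate. Run replicates of each, both mixed and settled. Compare the proportion detected and the delay, which is observed minus expected Ct. Apparent loss is 2^delay at full efficiency, so five cycles means 32-fold.

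**If a whole target fails,** check its primers in saliva. Success on purified RNA does not guarantee success here.

**If individual specimens still fail,** remember that settling does not rescue them all. A specimen can look ordinary and amplify RNase P normally while losing the viral signal. During screening, test for this with a separately spiked aliquot. Do not count on more buffer or more heat. Move to RNA extraction or a swab whenever the spike fails or you suspect infection in someone who tested negative.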